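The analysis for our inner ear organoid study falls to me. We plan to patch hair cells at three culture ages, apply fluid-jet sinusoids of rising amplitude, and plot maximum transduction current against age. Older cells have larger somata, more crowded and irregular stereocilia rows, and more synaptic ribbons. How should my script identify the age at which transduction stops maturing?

Before fitting anything, I notice that the object being pushed changes shape along my time axis. If it becomes harder to engage completely without breaking, a growing share of its response will go unrecorded.

In malformed mouse cochlear bundles, stronger sinusoids can part the rows before all channels contribute, probably because some rows receive too little drive. I can only suspect this in organoids, but it could make maturation seem to end early, and no curve fit would repair that.

I'll therefore request paired bursts at a nondamaging amplitude, with a step toward the tallest row between them, starting around 100 ms and a quarter of peak drive. The script will reject sweeps after row separation and compute the second-to-first response ratio, with and without the step. If the step lifts it above one in older cells, sinusoids alone are probably missing late growth. I'll fit the largest reproducible currents, marking unsaturated ones as lower bounds.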